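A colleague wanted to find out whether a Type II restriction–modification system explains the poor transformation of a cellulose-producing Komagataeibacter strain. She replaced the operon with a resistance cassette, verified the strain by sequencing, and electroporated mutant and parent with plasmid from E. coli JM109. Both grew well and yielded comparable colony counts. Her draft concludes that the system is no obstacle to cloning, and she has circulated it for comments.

The cassette removed the methyltransferase too, and the only DNA tested came from a Dcm-positive host. That combination matters because losing native methylation can awaken a Type IV nuclease able to attack such DNA. Her mutant may have traded one effective defence for another. Neither sequencing nor healthy growth rules this out, since it requires no extra mutation and spares a chromosome without the targeted mark. Whether it is widespread is unknown.

The claim needs a strain in which only the endonuclease is disrupted. She should divide its yield per microgram of unprotected plasmid by the parent's and derive error limits from log yields. A large ratio would show restriction that her first experiment missed, whereas one tightly around unity would support her draft.

She should also challenge the operon mutant with plasmid isolated from JM109, the parent and that mutant. A newly active nuclease would favour the last. Expressing the methyltransferase during competent-cell growth should then raise yields from methylated plasmid above empty-vector levels, without helping mutant-derived plasmid.

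Meanwhile, the draft should state that overall transformation did not change and that the system's role is unresolved.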